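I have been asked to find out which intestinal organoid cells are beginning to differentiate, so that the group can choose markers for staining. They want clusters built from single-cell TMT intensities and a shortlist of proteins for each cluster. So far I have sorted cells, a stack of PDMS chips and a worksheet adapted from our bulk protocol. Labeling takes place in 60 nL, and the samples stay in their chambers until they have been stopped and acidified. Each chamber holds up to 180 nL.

The shortlist depends on getting each cell's peptides out of its chamber, so I need to settle the quench first. Bulk protocols use hydroxylamine and then acid. With formic acid in PDMS, that sequence can produce bubbles and darkened channels. If bubbles push sample out or obstruct collection, poorly recovered cells could cluster together, and I might mistake them for a cell state.

I will write Tris into the worksheet, since its amine also uses up leftover TMT. Adding 20 nL of 200 mM Tris at pH 8 gives 50 mM. It needs an hour of shaking, as mixing alone can take about 20 minutes. Then 80 nL of 10% formic acid gives 5% in 160 nL, which fits. TEAB looks like an obvious source of gas, but it can stay once the quencher is changed.

The evidence is only visual, from one platform, and the mechanism is unproven. I will photograph a cell-free run at every step and check that an unlabeled peptide added after quenching stays untagged. Then I can process the cells, pool, desalt and start clustering.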